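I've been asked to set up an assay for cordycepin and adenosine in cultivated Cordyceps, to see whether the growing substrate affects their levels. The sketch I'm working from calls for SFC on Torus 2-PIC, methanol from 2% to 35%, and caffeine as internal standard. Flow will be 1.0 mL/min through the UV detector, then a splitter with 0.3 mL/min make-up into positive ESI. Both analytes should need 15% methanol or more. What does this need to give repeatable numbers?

The weak spot is my denominator. Caffeine on this column, starting from 2%, gives MS areas with around 15% relative standard deviation. Make-up flow doesn't prevent it, and tidy retention times won't warn me. Most likely the spray pulses when there is so little methanol in the CO2.

My analytes don't need that low stretch, and I have nothing to revalidate, so I'll write in 10% now. That shortens the gradient too. I have only anecdote to say it will improve precision and leave the separation intact, so I want to see it myself.

I'll inject one spiked extract six times from each start and record both detectors. For caffeine and cordycepin, I'll divide the standard deviation of the areas by their mean. If only caffeine's MS figure is high, I'm looking at the MS end. If UV is noisy as well, or 10% changes nothing, I'll turn to diluent, injection volume, points per peak and integration.

If caffeine settles and cordycepin still separates from adenosine, 10% goes into the final method.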